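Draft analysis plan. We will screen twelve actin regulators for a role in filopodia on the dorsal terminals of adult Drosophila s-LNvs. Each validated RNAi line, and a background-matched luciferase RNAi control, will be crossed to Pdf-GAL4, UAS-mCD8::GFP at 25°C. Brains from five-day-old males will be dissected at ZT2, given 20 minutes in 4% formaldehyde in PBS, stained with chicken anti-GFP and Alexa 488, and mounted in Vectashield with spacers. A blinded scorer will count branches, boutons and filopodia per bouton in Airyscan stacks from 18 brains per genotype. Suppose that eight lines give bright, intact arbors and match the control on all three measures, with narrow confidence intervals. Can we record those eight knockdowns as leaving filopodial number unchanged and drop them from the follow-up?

That depends on whether the filopodia in the living brain are the ones your scorer gets to see. The genetics look reasonable, since the lines are validated and the control is matched, although residual protein always limits the claim to these knockdowns. Dissecting at ZT2 controls the daily remodelling of these terminals, and mCD8::GFP should enter thin membrane protrusions.

Next the brain is dissected and put into formaldehyde. Branches and boutons are fairly sturdy, but filopodia are thin, dynamic and supported by actin, and formaldehyde in PBS immobilizes them slowly enough that they can retract, bead or break. Detergent during staining can then strip more of their membrane. A lost filopodium simply becomes part of a bouton, or a few specks that nobody counts. Spacers prevent crushing, and Alexa 488 with Airyscan should detect what remains, but neither restores something lost earlier.

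Would that loss show in your results? Bright, intact arbors only vouch for the sturdy structures. If processing reduced every genotype to a small, stable remnant, you would get matching counts with narrow intervals, just as you would if the knockdowns did nothing. Blinding and eighteen brains can't separate those explanations. Hits among the other four lines would help if they changed filopodial counts, particularly downward, though they might still involve only the stable subset. You haven't given the control count or any comparison with unfixed tissue, so I can't say that loss has occurred, but I am confident that this plan couldn't exclude it.

I wouldn't drop the eight yet. Record them as showing no change in branches, boutons or filopodia detectable after fixation. Then image native GFP in a handful of live control explants at ZT2, and recount the same terminals after your full protocol. If the counts agree and sit well above zero, drop the eight with reasonable confidence. If many filopodia disappear, those lines remain untested for this question and should be scored live.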